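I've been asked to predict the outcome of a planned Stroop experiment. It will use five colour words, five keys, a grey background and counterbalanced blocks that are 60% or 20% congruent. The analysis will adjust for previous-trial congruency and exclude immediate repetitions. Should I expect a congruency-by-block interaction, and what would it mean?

I'm comparing a difference score across conditions, so what else feeds it? Any contributor that is unevenly shared will masquerade as the target. Dopamine scans scaled to a template overstate binding in small heads, because only the brightest core gets sampled.

My uneven contributor is whether a word needs the same key as last time. At 60%, match probabilities are 0.6 for congruent trials and 0.1 for incongruent ones. At 20%, both are 0.2. Supposing a 40 ms benefit, I expect roughly 20 ms of interaction without any control.

Retrieval reaches back to the word's own last occurrence, so removing immediate repetitions won't stop it. Other labs' results are mixed, and I must check. I'll code that occurrence's response match as ±0.5 before exclusions, then see whether adding it shrinks the interaction by about half the fitted benefit.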